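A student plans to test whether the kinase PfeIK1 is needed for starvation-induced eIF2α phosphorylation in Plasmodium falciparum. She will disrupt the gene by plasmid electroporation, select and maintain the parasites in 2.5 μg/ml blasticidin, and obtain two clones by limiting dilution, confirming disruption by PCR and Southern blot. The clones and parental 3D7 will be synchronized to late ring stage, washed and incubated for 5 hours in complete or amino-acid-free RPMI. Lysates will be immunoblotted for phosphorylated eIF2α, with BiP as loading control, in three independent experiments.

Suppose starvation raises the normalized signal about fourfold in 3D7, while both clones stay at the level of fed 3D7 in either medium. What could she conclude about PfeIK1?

Kinases of the GCN2 type sense amino acid shortage and phosphorylate eIF2α, which reduces translation initiation. The phospho-specific blot, normalized to BiP, measures this response, and the fourfold rise in 3D7 shows that the starvation and detection both worked.

The clones also differ from their parent in having been transfected, cloned and grown in blasticidin, a translation inhibitor. Could that history have removed the response? The resistant parasites make a deaminase that inactivates the drug, and they are washed before the five-hour incubation, so little inhibition should remain. Chronic stress acting through eIF2α would also be expected to shift the fed baseline, yet both clones match fed 3D7. Electroporation is long past, and a chance mutation that happened to abolish this particular response in both clones is far less likely than an effect of the confirmed disruption of a candidate eIF2α kinase. These differences therefore give little reason to doubt the result.

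She can conclude that PfeIK1 is required for the increase in eIF2α phosphorylation caused by amino acid starvation in late ring-stage parasites, and that other kinases do not compensate within five hours. This fits a role as the parasite's functional counterpart of GCN2, although the blot alone does not demonstrate direct phosphorylation. The basal signal that remains can be supplied by another kinase, and the recovery of viable clones shows that PfeIK1 is not essential for asexual growth in complete medium.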